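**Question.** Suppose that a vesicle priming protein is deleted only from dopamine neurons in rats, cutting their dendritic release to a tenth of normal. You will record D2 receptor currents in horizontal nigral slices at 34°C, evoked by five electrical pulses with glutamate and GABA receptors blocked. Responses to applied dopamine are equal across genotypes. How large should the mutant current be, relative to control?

**Model answer.** Receptor upregulation might enlarge it, but the equal dopamine responses argue against that. However, the deletion disables one source, while the measurement sums every source. Any second route to the same signal will sustain it and disguise the loss. Annexin A2 on cultured endothelial cells, for example, is clipped to nearly the same size by two proteases, so inhibiting either still leaves a fragment on the blot.

Here the electrode can also excite norepinephrine axons, which escape the deletion and whose transmitter activates D2 receptors. I would therefore expect more than a tenth, making the protein seem less necessary than it is.

In mice, this input is minor in controls but can supply about half the mutant current. Its share in rats needs measuring. In both genotypes, record a baseline, then suppress those axons with the α2 agonist UK14,304, at 1 µM for about eight minutes. Switch to the antagonist idazoxan at 1 µM, which should restore the current unless the loss was rundown. Estimate surviving transmission by dividing mutant by control amplitude, both measured in UK14,304.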